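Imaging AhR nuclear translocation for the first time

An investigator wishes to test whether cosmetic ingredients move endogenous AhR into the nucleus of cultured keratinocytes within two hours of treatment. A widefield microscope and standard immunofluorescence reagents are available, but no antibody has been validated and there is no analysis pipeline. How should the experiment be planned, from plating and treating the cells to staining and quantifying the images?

Validate the antibody first, because nonspecific staining can hide translocation. Titrate two candidates on control and AHR knockout or siRNA-treated cells, and choose one whose signal falls with depletion and becomes nuclear after an hour with 100 nM FICZ.

Plate HaCaT or primary keratinocytes in optical-bottom plates to reach 50 to 70% confluence, keeping density and calcium consistent. Change the medium the day before and add treatments directly, since fresh medium can activate AhR even after dark storage. Test three nontoxic concentrations at 30, 60 and 120 minutes alongside FICZ and vehicle, keeping DMSO at 0.1%. If AhR is already nuclear in vehicle wells, test whether treating in warm PBS lowers the baseline. PBS may not suit keratinocytes, so match the calcium and check attachment. Use one fluid for all ingredients, as the choice can change their ranking.

Fix in 4% formaldehyde for 15 minutes, permeabilise in 0.2% Triton X-100 for 10, and block in 3% BSA. Apply primary overnight at 4°C, then a far-red secondary for an hour, with DAPI. Include secondary-only and treated, unstained wells, as some ingredients fluoresce.

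Image at 20× or 40× with fixed, unsaturated exposures, choosing fields by DAPI and collecting at least 200 cells per well. In CellProfiler, segment nuclei, define a narrow cytoplasmic ring, and calculate background-subtracted nuclear to cytoplasmic ratios. Summarise by well and run three independent experiments, treating each experiment as the replicate.

Confirm hits by CYP1A1 qPCR at four to six hours, with and without CH223191, because translocation alone does not establish activation. If neither antibody stains specifically, use nuclear fractionation and western blotting.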